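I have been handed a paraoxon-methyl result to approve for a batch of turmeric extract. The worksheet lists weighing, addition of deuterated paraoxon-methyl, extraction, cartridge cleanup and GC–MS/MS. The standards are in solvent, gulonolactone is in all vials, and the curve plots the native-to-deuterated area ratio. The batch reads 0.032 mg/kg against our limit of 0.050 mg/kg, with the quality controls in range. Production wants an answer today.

My first thought is that this reading is above half the limit, which can matter for this compound. When herbal extracts are read directly against solvent standards, paraoxon-methyl and fenchlorphos oxon can come out at about half their real concentration. Gulonolactone in every vial does not rule that out, and it may even contribute in combination with the matrix, though that is unproven. With an uncompensated result, I would hold the batch and requantify.

But this result rests on a ratio to the compound's own labelled analogue, added before extraction. Both forms go through the cartridges and the inlet together and suffer essentially the same proportional losses. If the native signal halves, the labelled signal halves too, and the ratio stays where it was. The solvent curve is therefore appropriate, and doubling the answer would correct the same loss twice and wrongly fail the batch.

The controls are in range, so I have no reason to order extra work. I will approve 0.032 mg/kg and tell production that the batch meets the paraoxon-methyl limit.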